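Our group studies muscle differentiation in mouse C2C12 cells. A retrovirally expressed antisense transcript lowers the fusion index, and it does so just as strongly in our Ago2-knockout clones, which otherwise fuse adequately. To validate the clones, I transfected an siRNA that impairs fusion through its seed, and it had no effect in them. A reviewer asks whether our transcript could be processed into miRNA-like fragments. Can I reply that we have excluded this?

You cannot exclude it yet, because you validated the clones by transfection and your transcript comes from a vector. Cells without Ago2 can ignore a seed-acting siRNA and still respond to expressed shRNAs. Other Argonautes can repress through seeds, and prolonged expression might favor their loading, though that explanation is unproven. The evidence is narrow and other labs' experience is mixed, so find out directly whether myoblasts behave this way.

1. Build the controls that matter most. Clone at least two shRNAs known to impair fusion through their seeds, plus a scrambled hairpin, into comparable retroviral vectors. Use your transcript's selection and differentiation schedule, and confirm expression. Score every construct against its negative control in the same genotype.

2. Interpret the hairpins first. If they lose their effect in the knockout while your transcript keeps its own, tell the reviewer that you have evidence against RNAi. If they still impair fusion, or you cannot run them, reply that Ago2 is not needed in these cells and that RNAi has not been excluded. Persistence does not demonstrate RNAi either.

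3. If the hairpins stay active, also remove Ago1 and Ago3 and rerun them. Measure Ago4, which may rise and could sustain repression.

4. Repeat the comparison in another myoblast line, since reliance on Ago2 can differ between backgrounds.

5. Capture all four Argonautes with the TNRC6-derived T6B peptide from transcript and empty-vector cultures, and sequence the bound RNAs. Divide transcript-derived reads of 18–25 nucleotides by total reads, extract seeds from positions 2–7, and test abundant species as siRNAs in your fusion assay. Shifts among endogenous RNAs are also worth examining, but they are only correlative.

Do not offer a Dicer or Drosha knockout as a substitute. Fragments can load without either enzyme, and seed effects can grow stronger, probably because fewer miRNAs compete for Argonautes.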